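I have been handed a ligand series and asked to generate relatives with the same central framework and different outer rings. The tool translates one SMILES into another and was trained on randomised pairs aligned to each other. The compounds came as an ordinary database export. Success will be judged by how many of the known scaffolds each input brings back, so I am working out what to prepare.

Since aligned partners often share an opening, I expect the model to keep whatever I write first. The export may lead with the very rings I want changed. I therefore need strings that lead with the shared core. For each ligand, I will shuffle the atom numbering, write non-canonical SMILES, and keep one whose earliest atoms cover the core with the least interruption. Merely starting on a core atom does not ensure that. This mechanism is inferred, so I will check core retention and scaffold recall against canonical inputs on a handful first.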